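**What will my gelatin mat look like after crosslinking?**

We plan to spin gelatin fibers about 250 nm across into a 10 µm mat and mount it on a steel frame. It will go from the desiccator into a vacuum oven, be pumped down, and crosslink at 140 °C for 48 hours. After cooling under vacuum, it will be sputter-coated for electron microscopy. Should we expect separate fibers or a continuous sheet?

**Best answer**

Expect separate fibers. Crosslinking something this fine does raise the question of whether it will flow before it sets. That happens when the treatment brings along something that softens the material. Over aqueous glutaraldehyde, the softener is water, and bare gelatin can fuse. There it helps to spin onto a thick polyvinylpyrrolidone mat, which slumps into a soluble film and apparently draws moisture away from the gelatin.

Your oven supplies no humid vapor. You start with a dry mat and remove more water, and dry gelatin stays glassy at that temperature, so a sacrificial layer would have nothing to do. Frame the bare mat, pump down, heat for your 48 hours, and image it as planned.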